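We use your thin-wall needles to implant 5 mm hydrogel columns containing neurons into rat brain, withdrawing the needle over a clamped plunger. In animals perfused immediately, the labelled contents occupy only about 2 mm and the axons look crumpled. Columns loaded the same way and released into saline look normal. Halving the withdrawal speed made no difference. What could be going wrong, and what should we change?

My best bet is that brain tissue is entering the open tip on the way down and compressing the column against the plunger. Sticking to the needle wall is less likely, because saline release tests wall friction but offers no tissue resistance, and withdrawal speed made no difference. Tissue and fluid can also push the soft core up inside a hydrogel shell that remains full length.

To check, insert a loaded needle to depth in a fresh cadaver brain, remove it without deploying, and gently release the column into saline. Shortened contents or a tissue plug implicate insertion. Measure the shell and core separately.

If insertion is responsible, close the tip with a breakaway sheath. Heat-seal one end of thin polyurethane tubing that just fits over the needle, leaving enough length to grip above the skull. Trim the seal to 0.5 mm and make three lengthwise cuts through it, to vent air and let it tear. Load the column in bubble-free medium, slide on the sterile sheath and lower to depth. With the needle fixed, pull the sheath up with forceps to break the seal, then withdraw both over the clamped plunger.

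The sheath widens the track and may need adjusting for your needle, so check in a 0.6% agarose phantom that it survives descent and opens with a gentle pull. The fallback is to insert a guide cannula with a flush stylet, remove the stylet slowly, and transfer the column down it.

If the column survives insertion, check that the plunger really stays still relative to the skull, and that the needle retracts far enough to uncover all 5 mm. Any plunger advance will crush the column against the end of the track. If it is binding, try a slightly larger bore or a stiffer shell. Confirm full-length placement in a few cadaver brains before your next survival surgery.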